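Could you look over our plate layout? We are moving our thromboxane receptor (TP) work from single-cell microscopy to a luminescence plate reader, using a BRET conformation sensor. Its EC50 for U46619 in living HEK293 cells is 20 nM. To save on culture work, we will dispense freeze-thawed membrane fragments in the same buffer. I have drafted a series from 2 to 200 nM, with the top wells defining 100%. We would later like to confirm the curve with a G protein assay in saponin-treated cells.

A curve from that layout could label half-activated receptors as 100% and give too low an EC50. Prostanoid receptors often lose affinity when cells are disrupted, even with an unamplified sensor in matched buffer. Plan for a membrane EC50 about 10 to 30 times the cellular one, or 200 to 600 nM.

1. Replace the series with 6, 20, 60, 200, 600, 2,000, 6,000 and 20,000 nM, solubility permitting. This change matters most. It reaches 97% of maximum after a 30-fold shift and still brackets an unchanged EC50.

2. Before filling a plate, give a spare well A = 200 nM, followed by a saturating dose. Divide the first baseline-subtracted response by the second to obtain f. For a Hill slope of one, EC50 = A(1 − f)/f. A fraction of 0.91 means no shift, 0.50 means tenfold and 0.25 means 30-fold. Recentre accordingly.

3. Put intact cells on the same plate, and confirm a plateau in each preparation before normalizing.

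4. Inspect the raw baselines and amplitudes. A sensor that barely responds in fragments may already be active, in which case extra agonist may not help.

5. To test whether affinity itself changed, compare antagonist Schild plots, or exponential washout rates on your microscope. Report every value with its preparation.

6. For the G protein assay, titrate GTP around 1 µM, subtract the GTP-only response, and check that apyrase abolishes signalling. Low GTP can stabilize receptor–G protein complexes and may hide an affinity loss.

The expected factors rest on limited evidence from HEK293-derived cells, and results from other laboratories are mixed. Use them to choose concentrations, then let your paired curves establish the actual shift.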